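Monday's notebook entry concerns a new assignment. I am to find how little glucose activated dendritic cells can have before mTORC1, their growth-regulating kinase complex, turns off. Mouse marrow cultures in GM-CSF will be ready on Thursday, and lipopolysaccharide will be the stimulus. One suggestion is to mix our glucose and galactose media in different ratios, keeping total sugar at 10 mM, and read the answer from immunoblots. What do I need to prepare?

I need a diluent with no sugar in it. With the suggested mixtures, my lowest glucose point would be 10 mM galactose. In these activated cells, that medium leaves mTORC1 on and the energy sensor AMPK off, although lowering glucose by itself reverses both states. I could reach zero glucose and never find a threshold.

My steps will be as follows.

1. I will make a base of glucose-free RPMI, 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin.
2. I will bring some to 10 mM glucose and make five twofold dilutions in plain base, keeping a zero as well.
3. I will stimulate the cells with 100 ng/ml lipopolysaccharide for 8 hours, wash away the old medium, and apply the dilutions for 20 hours.
4. One extra full-glucose well will get 20 nM rapamycin to define the signal with mTORC1 off.
5. At harvest I will count live cells, so that I do not mistake death for regulation.
6. I will blot phosphorylated S6K and S6 for mTORC1, and phosphorylated acetyl-CoA carboxylase for AMPK. The threshold is the range over which the first two fall toward the rapamycin lane.

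I will not score by the transcription factor HIF1α, because galactose blocks its accumulation in these cells even with mTORC1 active.

My benchmate asks, "How much can you trust that series, and what if the bands never drop?"

I can trust it to reveal inhibition with these cells, this stimulus and this schedule. It will not tell me whether the trigger is missing glucose or missing energy. If even rapamycin leaves the bands strong, I will troubleshoot the drug and the blot. If rapamycin works but zero glucose does nothing, I will assay the medium for leftover glucose and review the serum and washes. I am ordering dialysed serum today and running the dilutions on Thursday.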